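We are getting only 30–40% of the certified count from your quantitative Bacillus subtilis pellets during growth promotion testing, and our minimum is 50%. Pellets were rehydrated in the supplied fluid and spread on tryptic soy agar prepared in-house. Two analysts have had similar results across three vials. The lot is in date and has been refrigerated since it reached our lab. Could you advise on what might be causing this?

The likeliest cause is the in-house agar, since consistent results across analysts and vials make individual technique less likely. Overheating, remelting, prolonged molten holding or overdried plates can all reduce recovery. Prepare a fresh batch at 121°C for 15 minutes, pour promptly at 45 to 50°C, and confirm a pH of 7.3 ± 0.2 at 25°C.

Next is incomplete dispersal of the pellet. Follow the insert's fluid temperature, volume and timing, and mix just before each aliquot. Please also check whether the certified count is per pellet or per 0.1 mL. Incubate at 30 to 35°C and make a first count at 18 to 24 hours, because B. subtilis colonies spread and merge.

To separate these causes, plate one suspension in triplicate on your agar and on commercially prepared TSA, then incubate them together. If only your agar gives low counts, the medium is responsible. If both do, repeat with another pellet lot, since shipping damage is possible, although spores are fairly robust. Confirm too that the label specifies refrigeration rather than freezing.

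Please hold the affected agar batch in the meantime. If recovery remains low on commercial plates, send us the lot number, delivery date and raw counts, and keep any unopened vials so we can investigate.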